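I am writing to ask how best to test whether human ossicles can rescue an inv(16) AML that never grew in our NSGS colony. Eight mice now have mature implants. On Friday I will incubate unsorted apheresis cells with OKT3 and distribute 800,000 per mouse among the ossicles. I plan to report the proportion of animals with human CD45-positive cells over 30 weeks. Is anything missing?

A quick CD45 count could report T-cell expansion as rescued leukemia, while early deaths could make a viable graft look impossible. OKT3 pretreatment can prove inadequate inside ossicles, so graft-versus-host disease may overtake this slow AML.

On Friday, give the same dose intravenously. Expect broadly equivalent ossicle seeding, with irradiation unnecessary. Keep direct injection for physically T-cell-depleted preparations.

Not every laboratory sees this pattern, and the evidence is modest. Check it in your mice by distinguishing CD3 from CD33, CD34 and CD14 monthly, then examining each ossicle before declaring failure.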